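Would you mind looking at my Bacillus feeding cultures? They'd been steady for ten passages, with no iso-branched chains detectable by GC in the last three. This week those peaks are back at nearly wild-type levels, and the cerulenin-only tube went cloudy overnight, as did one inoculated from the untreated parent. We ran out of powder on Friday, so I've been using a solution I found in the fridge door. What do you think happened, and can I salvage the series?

My best bet is that the fridge solution contains little active cerulenin. It deteriorates in solution, especially in water, and losing the block would restore branched-chain synthesis. The solution could also be more dilute than you assumed. Resistance is unlikely, because the untreated parent grew too.

Order or borrow fresh powder and dissolve what you need at 10 mg/mL in ethanol, adding it to medium just before use. Test the parent and current culture overnight with fresh drug at your usual dose, the fridge solution, and solvent alone, all without fatty acids. If only fresh drug stops both, you have your answer. If the current culture alone grows through it, streak it out to check for a contaminant or resistant mutant. If both do, titrate the dose, since batches vary, and look for fatty acids in the medium.

The series is probably salvageable. Freeze some of the current culture in 15% glycerol and pause passaging until you have good drug. Ideally, restart from a stock frozen before Friday. Otherwise, return the current culture to fresh cerulenin plus your supplement. Allow five to eight 1:20 passages, since clearance and adaptation can take much longer than dilution predicts. Previously adapted cells may be quicker, so check every passage by GC until the iso-branched peaks are gone. Keep a cerulenin-only tube alongside each to confirm the drug is working. Record the interruption, since any adaptation may have been partly lost, and freeze every few passages from now on.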